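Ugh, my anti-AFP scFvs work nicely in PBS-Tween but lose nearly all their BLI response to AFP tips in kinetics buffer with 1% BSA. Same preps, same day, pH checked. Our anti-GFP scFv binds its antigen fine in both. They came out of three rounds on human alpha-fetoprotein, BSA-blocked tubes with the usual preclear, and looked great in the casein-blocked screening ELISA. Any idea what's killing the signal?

Your scFvs probably bind BSA, which is soaking them up in solution. AFP belongs to the albumin family, and panning in BSA-blocked tubes can enrich cross-reactive clones despite a preclear. At 1%, BSA is about 150 µM, so even weak binding would leave little free scFv. The casein ELISA would have missed this.

These are the causes I'd consider, in order:

1. The scFvs recognise BSA itself. Hold scFv at about 100 nM and titrate BSA from 0.0001% to 1% into your working PBS-Tween, with matched buffer references. Also test binding to immobilised BSA and human serum albumin (HSA) in albumin-free buffer. Inhibition plus direct binding confirms it, although weak binding may show only as competition.

2. Something carried in the BSA is interfering, such as fatty acids, which AFP also binds, or a contaminating serum protein. If highly purified, fatty-acid-free BSA restores the response, switch grades.

3. Another buffer ingredient is responsible. If the same BSA at 1% in PBS-Tween is harmless, compare the salt, detergent and preservative, or simply use your own mix.

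For kinetics now, use PBS with 0.05% Tween, adding 0.1% casein if you need a carrier (biotin-free for streptavidin tips).

Before investing in these clones, repeat the competition with HSA up to 40 mg/mL. Serum contains around a millionfold more albumin than AFP at diagnostic cutoffs, so appreciable inhibition rules a clone out for serum work. Clones inhibited only by BSA may still be useful with BSA-free reagents. You can check all your original hits quickly by repeating the casein ELISA with and without each albumin.

If none survive, return to the round one or two output and do two more rounds with casein blocking and 10 mg/mL each of HSA and BSA in the phage solution. Keeping competitor present during binding usually works much better than a preclear, but cross-reactive clones can still get through, so repeat the albumin tests on the new hits. Then screen for binding to AFP in the presence of human serum.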